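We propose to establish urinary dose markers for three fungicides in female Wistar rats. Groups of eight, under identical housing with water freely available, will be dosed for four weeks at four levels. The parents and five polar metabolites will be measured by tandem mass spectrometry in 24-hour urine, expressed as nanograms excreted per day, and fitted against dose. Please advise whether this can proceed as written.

The animal work can, but "nanograms per day" commits you to a product of two measurements. Bringing in a second measurement sharpens a result only when it cancels more variation than it contributes, and a tightly controlled experiment may leave it little to cancel.

Urine volume is meant to cancel dilution. Your rats live alike and are sampled around the clock, so dilution is probably a minor part of their differences. Volume, meanwhile, carries collection error, and concentrations of lipophilic parents may hardly respond to flow. You risk making these markers look poorer than they are.

Expect amounts to fit worse for the parents, and possibly for most of the panel. Polar metabolites may improve by a few hundredths in R², or decline too, although the evidence is narrow. Please specify concentration as the default. Keep the volumes and check them for a dose trend, which would mean that conversion alters the signal as well. Then fit both measures in the same animals, resample rats within dose groups to put an interval on the difference in R², and adopt amount only for analytes that clearly benefit.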